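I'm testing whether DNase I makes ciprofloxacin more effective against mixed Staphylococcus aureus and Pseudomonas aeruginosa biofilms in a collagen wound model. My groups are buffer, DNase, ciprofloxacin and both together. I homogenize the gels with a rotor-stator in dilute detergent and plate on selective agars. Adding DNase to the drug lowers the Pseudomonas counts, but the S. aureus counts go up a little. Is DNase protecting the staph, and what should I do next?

The rise does not establish protection. S. aureus clusters can withstand both rotor-stator and detergent, and DNase can loosen them, giving you more colonies from the same number of survivors or even from fewer.

1. For each species, take mean log10 counts and calculate DNase minus buffer. An increase points toward dispersal, though growth or reduced competition could contribute.

2. Subtract that value from combination minus ciprofloxacin, and obtain a confidence interval. A negative result favors improved killing, provided DNase inflates counts similarly with and without the drug.

3. Repeat, including fluids and rinses in your totals. Stain with TOTO-1 and SYTO 60 to assess DNA removal and cluster size at the top, middle and bottom.

4. Give priority to imaging the homogenates. If aggregation differs, remove the ciprofloxacin and gently sonicate half of every sample to a count plateau, confirming matching particle sizes. This is a reasoned check that needs validating, so verify that dispersed cells survive your settings.

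Judge S. aureus from those matched counts. If the Pseudomonas decline holds in the totals, it is probably a conservative estimate.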